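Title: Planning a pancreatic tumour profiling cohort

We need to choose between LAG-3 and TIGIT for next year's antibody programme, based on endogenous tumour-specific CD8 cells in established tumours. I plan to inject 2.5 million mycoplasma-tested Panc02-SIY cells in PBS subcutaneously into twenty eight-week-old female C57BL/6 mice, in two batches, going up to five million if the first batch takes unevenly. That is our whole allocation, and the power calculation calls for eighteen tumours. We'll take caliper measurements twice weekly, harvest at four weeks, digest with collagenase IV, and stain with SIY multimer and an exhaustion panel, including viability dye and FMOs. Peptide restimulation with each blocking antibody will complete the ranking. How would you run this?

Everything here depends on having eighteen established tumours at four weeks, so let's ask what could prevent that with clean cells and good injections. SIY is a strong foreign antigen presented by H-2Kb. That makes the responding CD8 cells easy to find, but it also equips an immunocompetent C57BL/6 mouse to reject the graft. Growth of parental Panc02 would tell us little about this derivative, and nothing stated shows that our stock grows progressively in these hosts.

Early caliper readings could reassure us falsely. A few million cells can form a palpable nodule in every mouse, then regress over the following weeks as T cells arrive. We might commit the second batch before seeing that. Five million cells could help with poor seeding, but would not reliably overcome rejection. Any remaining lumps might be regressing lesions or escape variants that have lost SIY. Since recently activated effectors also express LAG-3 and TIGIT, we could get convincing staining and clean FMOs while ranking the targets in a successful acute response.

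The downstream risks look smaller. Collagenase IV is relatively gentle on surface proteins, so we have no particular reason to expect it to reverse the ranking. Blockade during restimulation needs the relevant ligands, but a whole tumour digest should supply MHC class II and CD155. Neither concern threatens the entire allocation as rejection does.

So can we shelter the graft early and still have endogenous CD8 cells to study at four weeks? A depleting antibody wears off, but we might lose the priming window along with the rejection. We can't settle that from principles. When put to the test, the result was that one dose at inoculation lets antigenic pancreatic grafts establish reliably, and that an abundant CD8 infiltrate bearing exhaustion markers is present by about three weeks. This rests on a single model and does not show that the recovered cells respond normally to therapy, so our ranking will carry that qualification.

I would stay at 2.5 million cells and give each mouse one 200 µg intraperitoneal dose of depleting anti-CD8 on day 0. We should verify depletion in blood within days and recovery weekly, staining with a non-competing clone. We then harvest at four weeks, delaying within humane limits if CD8 cells are not yet back.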